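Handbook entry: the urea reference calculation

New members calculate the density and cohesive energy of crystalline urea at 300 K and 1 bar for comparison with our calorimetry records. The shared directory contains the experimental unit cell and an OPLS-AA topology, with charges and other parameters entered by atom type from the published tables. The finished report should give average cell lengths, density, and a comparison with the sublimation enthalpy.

A simulated hydrogen-bonded crystal depends on the charges actually in its topology, whatever name the file carries. When LigParGen generates urea's parameters, the charges are much stronger, which appears to turn the crystal into a dense amorphous solid despite an acceptable minimized cell and cohesive energy. Our charges come from the atom-type tables, and that model keeps urea's experimental packing. Use the supplied topology and carry out the standard calculation.

1. Replicate the cell into a periodic 5 × 5 × 5 supercell and record the number of molecules, N. Keep the cutoff below half the shortest box length so that molecules do not interact with duplicate images within it.
2. Minimize the structure to relieve strain in the starting coordinates.
3. Equilibrate at 300 K and 1 bar, then run for at least 10 ns. Scale each axis independently, because the crystal responds differently along different directions.
4. View the trajectory to confirm order, as for any crystal run. The two symmetry-equivalent axes will fluctuate around a shared mean, which is normal thermal behavior.
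5. Average the density and box lengths, dividing each length by five to recover the unit cell. Expect the density to be somewhat high. Fixed-charge urea models commonly overpack by roughly 10–20%, so that alone is no reason to change parameters.
6. Simulate one isolated molecule at 300 K with the same topology. Its mean potential energy provides the gas-phase reference.
7. Calculate the cohesive energy as E(crystal)/N − E(isolated molecule), using mean potential energies so that both terms reflect the same temperature.
8. Compare its magnitude with the sublimation enthalpy, roughly 90–100 kJ/mol. For this ordered solid, the comparison can be read in the ordinary way, as a measure of how well the model captures crystal binding.
9. Report the values with the parameter source and run settings, so that the next person can reproduce them.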